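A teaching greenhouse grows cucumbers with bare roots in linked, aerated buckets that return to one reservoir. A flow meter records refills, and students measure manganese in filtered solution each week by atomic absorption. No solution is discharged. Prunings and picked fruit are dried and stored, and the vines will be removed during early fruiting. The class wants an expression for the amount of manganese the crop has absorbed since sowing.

Most people would begin by subtracting what remains in solution from what was supplied. To see what this measures, follow the manganese.

Let I be total input, the sum of measured concentration times volume for the first fill, refills and pH adjusters. Let S be final dissolved concentration times the volume of the entire loop. Let U be the amount in the crop, and X the amount anywhere else. Neglecting the tiny seed contribution, conservation of mass gives

I = S + U + X.

Depletion is therefore

D = I − S = U + X.

The spectrometer gives the same solution reading whether manganese enters U or X, so more frequent sampling cannot separate them. For most nutrients, X is small and D approximates U. For manganese, X can range from zero to over half of D, and chelation and stable pH do not ensure that it is small. At one half, depletion doubles the true uptake.

Since X cannot be negative, solution data establish only that U ≤ D. Multiplying D by a constant would require a stable missing fraction, but that fraction differs among systems and can change between vegetative growth and fruiting.

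U must therefore be measured independently. Separate the vines into young leaves, mature leaves, stems and roots, and include all fruit and prunings. Dry, weigh, digest and analyze each group, because their concentrations differ. With dry mass m in kg and concentration c in mg/kg,

U = Σ(m × c).

Now X = D − U. Roots are already inside U, so they cannot explain this remainder. Label it unaccounted for. Precipitation or microbial oxidation may contribute, although the cause is unproven, and assaying an acid wash of the buckets could help trace it.

Finally, calculate recovery, R = (U + S) / I, for several elements. Errors in volume or drying tend to shift them together. If the others fall between 0.9 and 1.1 and manganese is well below, suspect a loss peculiar to manganese, and report U as the amount absorbed.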